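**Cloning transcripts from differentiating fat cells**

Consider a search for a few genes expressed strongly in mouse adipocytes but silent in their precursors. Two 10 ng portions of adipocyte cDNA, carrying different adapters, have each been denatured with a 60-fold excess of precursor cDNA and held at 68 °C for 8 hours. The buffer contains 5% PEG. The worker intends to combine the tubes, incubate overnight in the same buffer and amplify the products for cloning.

Before the second step of a suppression subtractive hybridization, consider how far the first has run. A prolonged first incubation, beyond roughly 18 hours, can leave so few single strands that annealing nearly stops. Hybrids with both adapters may then be too scarce to amplify unless PEG is raised, typically to 15%.

These tubes have had only 8 hours. Enough single-stranded tester should remain to pair in the existing buffer, so the plan can go ahead as written.

Combine the samples without denaturing them again, since melting would undo the first hybridization. Hold the mixture at 68 °C overnight. Dilute it, fill in the ends to create the primer sites, and perform nested suppression PCR.

Confirm on a gel that product has formed. Then use quantitative PCR to compare the library with unsubtracted cDNA. An adipocyte marker such as adiponectin should rise, while abundant and rare shared transcripts should move toward similarly low levels. The moderate enrichment from this schedule suits a search for a few strongly expressed genes, and a library passing these checks is ready to clone.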